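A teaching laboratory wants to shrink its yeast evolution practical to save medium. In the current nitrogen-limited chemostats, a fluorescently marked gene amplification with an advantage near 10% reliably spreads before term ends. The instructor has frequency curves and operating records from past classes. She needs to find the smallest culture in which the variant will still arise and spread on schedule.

The natural first move is to take the formation rate μ from a Wright–Fisher fit. Here that can exaggerate mutant supply roughly three- to fivefold, suggesting too small a culture. Derive the dynamics from the vessel instead.

Nutrient S limits growth, so gᵢ = rᵢS/(S + k), with maximum rᵢ and half-saturation k. Dilution D removes cells, so density follows dxᵢ/dt = xᵢ(gᵢ − D). Feed at concentration S₀ and consumption at yield Y give dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. At steady state ancestors grow at D, so over one generation, ln(2)/D, a rare variant gains s = ln(2) × (r_variant/r_ancestor − 1).

Steepness thus fixes s, leaving μ to set timing and silently absorb timing errors.

Simulate Poisson divisions, washouts and mutations from inoculation, including competing beneficial mutants and matching the recorded generation zero. Train a neural posterior estimator on 10,000–100,000 runs from log-uniform priors, and fit each curve. Then simulate smaller volumes using those posteriors, choosing one that reliably meets the deadline.

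The bias's size is thinly established, so check it by fitting both models to chemostat simulations with known μ.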